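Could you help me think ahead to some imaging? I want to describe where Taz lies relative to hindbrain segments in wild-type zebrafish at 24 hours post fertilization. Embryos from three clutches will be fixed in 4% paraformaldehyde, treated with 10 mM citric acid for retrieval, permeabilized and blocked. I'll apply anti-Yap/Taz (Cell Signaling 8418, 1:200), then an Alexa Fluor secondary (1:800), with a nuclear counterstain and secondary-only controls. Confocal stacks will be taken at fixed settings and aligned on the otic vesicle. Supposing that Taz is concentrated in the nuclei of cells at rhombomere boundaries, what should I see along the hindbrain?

Let's start with what this antibody was made for. It was raised against a human sequence and recognises both YAP and TAZ in mammalian material, so we are relying on a conserved epitope in fish, and we could pick up Yap too. Secondary-only controls won't tell us which protein is bound. To hide a real Taz pattern, though, Yap or off-target staining would have to swamp it or be concentrated in exactly the intervening cells. That is unlikely, since the two proteins share upstream regulation. Some Yap signal would more probably reinforce the pattern or add diffuse background. Staining taz mutants would firm up the attribution to Taz specifically.

The method also assumes that antibody reaches the nuclei, which is easy in a cell monolayer. Our embryo is thicker, but at 24 hours it is small and transparent, and we have retrieval and permeabilization. We may see fading with depth, but that wouldn't create or erase a repeat along the hindbrain.

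So, drawing a dorsal view, we should see a ladder of narrow transverse stripes of bright nuclei, crossing both halves of the neural tube, with dimmer rhombomere centres between them. We expect up to six, from r1/r2 to r6/r7, each a few cells wide and roughly 40 to 60 µm apart. The otic vesicle sits beside r5, so the r4/r5 and r5/r6 stripes should lie near its front and back. In single optical sections the signal should overlap the counterstain, and the stripes should be absent from secondary-only embryos.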